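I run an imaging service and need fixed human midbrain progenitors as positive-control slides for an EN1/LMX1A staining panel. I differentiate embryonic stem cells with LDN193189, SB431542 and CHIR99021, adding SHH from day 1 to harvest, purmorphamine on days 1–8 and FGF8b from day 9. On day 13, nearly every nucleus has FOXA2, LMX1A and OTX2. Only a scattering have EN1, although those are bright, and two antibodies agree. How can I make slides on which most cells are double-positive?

The first thing I would change is the day 8 removal of purmorphamine. A sheet of FOXA2-positive nuclei looks as though it needs no further agonist, but EN1 can still depend on continued stimulation. You cannot assume that SHH protein covers the gap. Leaving purmorphamine in can turn many more cells EN1-positive with no visible change in your other three counts, whereas extra FGF8b alone is unlikely to do so.

Here is how I would prepare the slides.

1. On day 0, feed with Neurobasal and B27 containing 100 nM LDN193189, 10 µM SB431542 and roughly 0.8 µM CHIR, tuned to give a slight dip in OTX2 transcripts and no GBX2 induction.
2. From day 1, include 100 ng/mL SHH and 2 µM purmorphamine at every feed. Omit SB431542 from day 5.
3. On day 8, take purmorphamine out of half the wells as your reference. Treat the halves identically in every other respect.
4. Supply 100 ng/mL FGF8b from day 9 onward and increase CHIR to 7 µM from day 11 onward.
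5. Fix everything on day 16, because EN1-positive cells are still accumulating after day 13.
6. Measure the share of all nuclei carrying both EN1 and LMX1A. You need more positive cells, which a higher transcript level would not guarantee.
7. Repeat for a total of three or more differentiations, and keep the schedule that wins consistently with FOXA2 and OTX2 intact. Refine fixation day and the CHIR boost afterward, one at a time.
8. Before labeling the slides as midbrain, exclude hindbrain by confirming OTX2 in the EN1 cells and little GBX2 or KROX20. Mature a spare well to check that TH neurons retain EN1 and FOXA2.

The full schedule can make a large majority of cells double-positive. The contribution of duration itself has had little replication, which is why the reference wells matter.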